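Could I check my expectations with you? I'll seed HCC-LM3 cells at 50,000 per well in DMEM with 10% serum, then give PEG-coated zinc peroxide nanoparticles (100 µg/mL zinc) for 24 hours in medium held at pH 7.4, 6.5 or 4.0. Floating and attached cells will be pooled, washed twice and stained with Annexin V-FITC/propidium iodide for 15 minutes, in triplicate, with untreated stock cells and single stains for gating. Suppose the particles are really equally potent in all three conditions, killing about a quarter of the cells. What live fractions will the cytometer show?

Annexin V marks exposed phosphatidylserine and propidium iodide enters leaky cells, whatever caused the damage. Your double-negative fraction therefore reflects survival of both the particles and the medium, and pooling the floaters keeps the dead cells in the count.

At pH 7.4, background viability should be around 95%. Tumour cells generally tolerate a day at 6.5, with slower growth and perhaps a little extra death. A day at 4.0, though, will overwhelm their pH regulation and kill nearly all of them without any particles. Untreated stock cells won't reveal that, because they never meet the acid.

So I'd expect roughly 70 to 75% live at pH 7.4, 60 to 75% at 6.5 and close to zero at 4.0, probably with plenty of debris. That would look like strong acid activation despite equal potency.

Add particle-free wells at each pH for the same 24 hours and express survival relative to those. At 4.0 there will be too few survivors to compare, so replace it with a milder pH that the cells tolerate.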